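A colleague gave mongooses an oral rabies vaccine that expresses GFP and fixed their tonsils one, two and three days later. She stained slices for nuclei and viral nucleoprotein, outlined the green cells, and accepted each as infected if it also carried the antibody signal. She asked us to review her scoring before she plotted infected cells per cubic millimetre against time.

Find and count cells by cytoplasmic nucleoprotein, thresholded against unvaccinated and secondary-only controls, and record GFP afterward. In fox tonsils, the markers agree on day 1, but from day 2 some strongly stained cells lack green fluorescence, probably because nucleoprotein accumulates while GFP is lost. Demanding both would then drop cells mainly from the later samples and mimic clearance. That evidence is qualitative and may not extend to mongooses, so she should calculate the fraction of nucleoprotein-positive cells without GFP on each day before trusting any count based on green cells.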